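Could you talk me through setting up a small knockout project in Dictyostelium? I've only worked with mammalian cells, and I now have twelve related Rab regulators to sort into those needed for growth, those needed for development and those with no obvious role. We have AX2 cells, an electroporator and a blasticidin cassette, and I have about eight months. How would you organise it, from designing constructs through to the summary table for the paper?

I'd knock out all twelve by homologous recombination, in batches of four. Spend month one checking dictyBase for existing mutants, learning the assays and building constructs with 0.7–1 kb arms around the blasticidin cassette. A floxed cassette lets you make double mutants later. The DNA is very AT-rich, so lower PCR extension to about 62–65 °C.

Use months two to five for knockouts. Grow AX2 in HL5 at 22 °C without CO₂, below 4 million cells/ml. Electroporate about 10 million cells with 10–20 µg linearised construct, add 10 µg/ml blasticidin the next day and select in 96-well plates for around two weeks. Confirm both junctions and gene loss, and promptly freeze two independent clones, since strains drift. Switch stubborn genes to transient CRISPR. Repeated failure is weak evidence of essentiality, because a construct or locus problem recurs in every attempt, and in a redundant family such problems may outnumber essential genes. Call a gene essential only if verified conditional inactivation stops growth.

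In months six and seven, measure doubling time in HL5, plaque growth on Klebsiella and development on non-nutrient agar, photographing every four hours to 24 hours and again at 48. Run three repeats alongside the parent, and rescue any phenotypes by re-expression.

Keep month eight for stragglers and the table, with one row per gene giving clones, doubling time, plaque size, developmental outcome, rescue and category. Allow for "both" and "undetermined (no knockout recovered)", keeping the latter out of your count of genes needed for growth, and remember that redundancy may explain "no obvious role".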